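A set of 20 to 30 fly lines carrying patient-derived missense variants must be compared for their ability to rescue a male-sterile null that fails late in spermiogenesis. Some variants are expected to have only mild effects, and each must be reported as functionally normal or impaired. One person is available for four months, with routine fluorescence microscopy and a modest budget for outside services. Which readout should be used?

Use offspring counts from individual males under sperm-depleting conditions. This is cheap, quantitative and tests the function that matters. Fertile versus sterile scoring would miss mild variants, because males normally make surplus sperm.

With all transgenes at one landing site in the same null background, give each three-day-old male three fresh virgins every two days for three rounds at 25°C. Start with 15 to 20 males per line, scored blind across several blocks, each including wild-type rescue and null controls. That is up to about 1,800 vials plus controls, which is manageable if you freeze offspring for counting and use a virginizer stock.

Pilot with one versus two copies of the wild-type transgene or a known hypomorph to check sensitivity and sample size. Fix the cutoff beforehand, ideally using known benign and pathogenic variants. Call a variant's fertility normal or impaired when its confidence interval lies wholly on one side, and reserve the last month for adding males to borderline lines. Sperm competition can resolve the remaining close calls but is laborious for the whole panel.

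If the null disrupts individualization, phalloidin scoring of actin cones and waste bags is a useful follow-up. It cannot establish normality, because many cysts can fail in fertile males with tidy cones. Spend the outside budget on verifying the lines by sequencing, then, for an individualization defect, electron microscopy of the apparently normal variants. Compare mature cysts from several males per line with wild-type rescue, scoring membrane enclosure and cytoplasm removal separately against preset margins. Report any you cannot afford to section as "normal fertility, individualization unconfirmed".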